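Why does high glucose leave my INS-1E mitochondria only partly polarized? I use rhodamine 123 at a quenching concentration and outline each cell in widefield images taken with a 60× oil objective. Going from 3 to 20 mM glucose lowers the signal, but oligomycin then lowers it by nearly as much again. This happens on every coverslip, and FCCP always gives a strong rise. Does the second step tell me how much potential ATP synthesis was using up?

That step may not reflect potential at all. Your outlines collect mitochondrial plus cytosolic light, and the usual interpretation assumes that quenching keeps the mitochondrial share constant. Oligomycin can dim that share. Since it is at least tenfold larger, a 5% loss can look like a halving of cytosolic dye. The effect repeats across coverslips, coexists with a healthy FCCP response, and survives normalization.

You can check with your existing files, because the nucleus offers a view of cytosolic dye:

1. Apply a spatial high-pass filter that keeps mitochondria and removes the diffuse glow.
2. Maximum-project the filtered stack over time to reveal everywhere mitochondria have been.
3. Place regions in the parts of nuclei that remain empty.
4. Calculate F/F₀ there from unfiltered images, subtracting background and using the low-glucose mean as F₀. Make sure FCCP raises it.
5. Overlay the nuclear, filtered mitochondrial, and whole-cell curves.

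A nuclear decline after oligomycin supports extra polarization. If only the other two curves decline, don't claim it. The potential may already be near its ceiling, which does not mean the cells were making no ATP.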